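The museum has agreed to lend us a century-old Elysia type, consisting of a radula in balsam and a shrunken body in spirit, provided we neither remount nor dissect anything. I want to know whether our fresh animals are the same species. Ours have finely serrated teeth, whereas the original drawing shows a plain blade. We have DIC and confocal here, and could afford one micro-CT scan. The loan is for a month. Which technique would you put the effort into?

I would put the effort into DIC of the radula. Fine serrations could easily have been missed or omitted by the original illustrator, and an intact balsam mount may show them, although the finest need SEM.

1. Mount a fresh radula in a medium of similar refractive index before the loan starts, and confirm that you can see its serrations. Otherwise a smooth type tells you little.
2. Ask permission for immersion oil, and check the mount's thickness before bringing an objective close. Survey at 20x and 40x, then use 60x or 100x oil if clearance allows.
3. Take calibrated focus stacks at about 0.3 µm steps through every visible, fully formed tooth in both limbs, noting its position. One Elysia radula can carry both smooth and serrated teeth, and used ones may show serrations that the leading tooth lacks. Rotate the slide, since DIC contrast is directional.
4. Compare tooth shape, length and count with animals of similar size.

Confocal autofluorescence is the fallback for overlapping teeth, with the curator's consent, although old balsam may glow too strongly. I would save the micro-CT money unless a particular internal character separates your candidates. It is unlikely to resolve serrations, and unstained, shrunken tissue gives poor contrast.

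Photograph the body under spirit too, including any visible dorsal vessels. Matching serrations would remove your main objection, but identity also needs support from the body and locality, because many Elysia have serrated teeth. If you find none, report "no serrations resolved by DIC" with the number of teeth checked, and don't separate the species on that alone.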